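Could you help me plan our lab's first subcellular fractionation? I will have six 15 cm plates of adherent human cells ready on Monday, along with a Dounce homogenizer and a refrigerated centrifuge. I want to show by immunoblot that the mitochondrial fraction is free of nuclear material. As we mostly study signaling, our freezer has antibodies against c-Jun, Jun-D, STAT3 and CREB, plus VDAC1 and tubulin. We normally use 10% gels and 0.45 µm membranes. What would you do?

Your plan needs one purchase before Monday, which is an antibody to histone H3. None of your four transcription factors can establish nuclear contamination. In some human lines, HepG2 for example, c-Jun and Jun-D are present in mitochondria even when the fraction has no detectable H3, and STAT3 and CREB have been reported there too. Relying on them could have you throwing away good preparations.

**Separate the fractions.** Dounce the cells gently in cold buffer, then sediment the nuclei for 7 minutes at roughly 720 × g. Draw off the top 70% of the liquid, leaving the rest undisturbed. Centrifuge that portion for 12 minutes at 10,000 × g to recover mitochondria. Retain both pellets and the final supernatant.

**Adapt your blot.** Measure protein and put an identical amount, 15–20 µg, in each lane. H3 travels at about 17 kDa, close to the front on your usual gel, so a higher percentage will help. Do not let the dye run off, and switch to 0.2 µm membrane if you can. Detect H3 for nuclei, VDAC1 for mitochondria and tubulin for cytosol.

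**Check the control.** The nuclear sample must give a heavy H3 band. If it doesn't, troubleshoot the blot before drawing conclusions.

**Make the call.** You have a usable fraction when VDAC1 is concentrated in it, tubulin is low and an extended exposure shows H3 barely or not at all. Should H3 stand out, perform the first spin again or use fewer strokes next time. A Jun band in an H3-negative sample requires no action.

**Limit the claim.** You will have assessed nuclear and cytosolic carryover, while endoplasmic reticulum and other organelles may remain. Mitochondrial Jun may also depend on cell type, and expression level is no guide, so test any future replacement marker alongside H3 in these same cells.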